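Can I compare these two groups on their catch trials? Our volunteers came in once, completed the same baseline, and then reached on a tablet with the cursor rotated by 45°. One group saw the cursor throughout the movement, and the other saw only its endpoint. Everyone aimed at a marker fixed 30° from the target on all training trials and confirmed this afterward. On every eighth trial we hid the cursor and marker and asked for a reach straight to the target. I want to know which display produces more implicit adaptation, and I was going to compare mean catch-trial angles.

Best answer: Yes, your planned comparison suits this design.

Catch trials like these become misleading when one condition involves much more deliberate aiming than the other. People may not always abandon their aim on request, so the measured difference is approximately the implicit difference plus some fraction of the aiming difference. This is a real concern when comparing first learning with relearning, because a remembered strategy appears almost immediately and can pass for faster implicit learning. That comparison calls for aim reports or a cursor clamped to a fixed path, backed by aftereffect blocks.

Your marker, however, holds the aim at 30° in both groups, and both get the same cue to switch. The aiming difference is zero, so any carryover should add about the same amount to each mean and drop out when you subtract. Your volunteers also have equal baseline practice and a single exposure, so there is no washout feedback to depress one group's learning.

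You can go ahead as follows.

1. Express each catch-trial hand angle relative to the target, counting the direction opposite to the rotation as positive.
2. Subtract each person's baseline bias for that target, and apply the same rules for invalid movements to both groups.
3. Choose an early and a late window before looking at group differences. Average the catch trials within each window to obtain one value per person.
4. Compare the groups with a two-sided Welch test in each window, correcting for the two tests.
5. Plot both time courses, and report the differences in degrees with confidence intervals.

A reliable gap can reasonably be read as an effect of the display on implicit adaptation. Mention the fixed marker in your methods so that readers can see that aiming was matched. You do not need to collect anything else.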